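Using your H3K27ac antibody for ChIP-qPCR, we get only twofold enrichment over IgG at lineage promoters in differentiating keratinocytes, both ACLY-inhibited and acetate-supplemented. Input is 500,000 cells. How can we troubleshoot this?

First run vehicle-treated cells with a strong positive locus, such as the GAPDH or ACTB promoter, and a gene desert. Both of your conditions could have little H3K27ac if acetate is not rescuing. Compare percent input, since fold over IgG is noisy. The positive locus should be at least tenfold above the desert.

If it is not, check these in order:

- Chromatin recovery may be poor, because differentiated keratinocytes resist lysis. Fix in 1% formaldehyde for 10 minutes, isolate nuclei, and confirm 200 to 500 bp fragments in the cleared supernatant. Your 500,000 cells should yield roughly 1 to 3 µg of DNA.
- Background may be high if IgG exceeds about 0.1% of input. Use 1 to 2 µg of each antibody with 20 µl of magnetic beads, and include high-salt and LiCl washes.
- Capture may be weak. Dilute SDS to 0.1% or less, incubate overnight at 4°C, and keep 5 to 10 mM sodium butyrate in harvest and lysis buffers. If total H3 ChIP works but H3K27ac fails, send us the lot number.

If the positive locus works, move your primers 300 to 1,000 bp from the start site, or onto known enhancer peaks, and confirm that the genes are induced. Enrichment in vehicle cells alone suggests real loss, which a histone western can support. Should chromatin remain limiting, pool two million cells or try CUT&RUN.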